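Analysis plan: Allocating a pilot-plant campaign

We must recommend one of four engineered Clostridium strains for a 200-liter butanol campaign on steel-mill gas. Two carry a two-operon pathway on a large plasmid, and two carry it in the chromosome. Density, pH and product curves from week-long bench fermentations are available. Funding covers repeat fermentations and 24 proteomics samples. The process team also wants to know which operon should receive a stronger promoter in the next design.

Both decisions will rest on enzyme abundance in early stationary phase. Exponential samples alone could advance the wrong strain or target the wrong operon, because similar starting levels can diverge and selection does not ensure sustained plasmid expression.

Sampling will cover triplicate cultures in early exponential phase and again as each strain reaches its plateau, before density falls. Existing curves will set the times. If funding shrinks, we will keep the later harvest. Gas will remain available, with pH regime and, where feasible, antibiotic exposure matched.

Enzymes will be quantified against peptide standards in ng per µg of soluble protein and summed by operon and pathway. A native carbon-fixation enzyme will provide a benchmark, without being assumed constant. Retention will equal late abundance divided by early abundance, with values clearly below one treated as fading. Low expression will prompt tests for plasmid loss and deletions.

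We will nominate the strain with the strongest late expression across both operons and flag any weak or fading operon for redesign. Because evidence linking late abundance to output is sparse, final titers will override a conflicting ranking.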